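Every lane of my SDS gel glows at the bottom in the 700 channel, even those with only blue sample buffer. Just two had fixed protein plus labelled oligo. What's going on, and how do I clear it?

The glow is most likely bromophenol blue from your sample buffer. It fluoresces strongly in the 700 channel and runs at the dye front, which explains why lanes with only buffer light up too. In your two sample lanes, free oligo may be hidden in the same spot.

Next time, use sample buffer with no tracking dye, or replace the blue with about 0.1 to 0.2% Orange G. Use that in the spare lanes as well. You can follow the run with a little prestained ladder, kept a lane away from your samples because its blue bands also fluoresce.

If the gel is unfixed and still in its cassette, run the blue off the bottom and rescan, bearing in mind that short free oligo may leave with it. Otherwise, try a few ten minute water washes, which can also leach oligo, or simply exclude the front from the scan. Any crosslinked complexes higher up should still be usable, but don't quantify free probe under the dye.

To confirm, run blue and dye-free buffer in separate lanes, well away from any probe. Only the blue lane should glow. If both do, suspect labelled oligo in a shared reagent, so make fresh buffers and rinse the tank.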